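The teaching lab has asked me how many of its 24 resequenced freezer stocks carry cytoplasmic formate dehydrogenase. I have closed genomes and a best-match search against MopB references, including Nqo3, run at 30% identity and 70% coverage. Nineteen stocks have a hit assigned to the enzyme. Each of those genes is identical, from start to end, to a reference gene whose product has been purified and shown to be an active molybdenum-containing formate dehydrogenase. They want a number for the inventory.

Before counting, I ask whether any of these labels could belong to something else. That happens when a search reaches out to divergent proteins. The complex I subunit Nqo3/NuoG resembles cytoplasmic formate dehydrogenase over much of its length, and the score takes little notice of its missing metal ligand. Having Nqo3 in the database doesn't reliably separate them. With hits that were merely similar to the references, I would have to inspect the ligand position in all of them.

These hits are identical over their whole length to genes for demonstrated enzymes. The permissive cutoff doesn't matter, since nothing assigned to this family made use of it. There is no differing position at which a ligand could have been lost and no missing segment in which a change could hide. Any selenocysteine codon in a reference is in my copy too. A new alignment or tree would only tell me what I know about the references already, so I'll use the assignments as they stand.

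First I'll take the rows assigned to cytoplasmic formate dehydrogenase and group them by stock, so that a genome with two copies counts once. Then I'll divide the positive stocks by the stocks examined. That is 19 divided by 24, or about 79%. Beside each positive stock I'll record the matching reference and its full-length identity, and I'll put the database version and search settings at the foot of the sheet. The other five will be entered as having no gene detected by this search.

The inventory will say that 19 of 24 stocks encode a known cytoplasmic formate dehydrogenase. Whether they express it under classroom growth conditions is a separate question, but they asked which stocks carry it, and I can send that today.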